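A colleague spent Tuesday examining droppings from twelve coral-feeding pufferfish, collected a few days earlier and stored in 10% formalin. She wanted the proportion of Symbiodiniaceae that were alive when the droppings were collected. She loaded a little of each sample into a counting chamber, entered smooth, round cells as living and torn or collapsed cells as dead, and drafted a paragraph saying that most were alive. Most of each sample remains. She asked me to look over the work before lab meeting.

Sorting cells by appearance is the natural first move, since formalin kills everything and a viability dye seems pointless afterward. However, her living category includes any dead cell that held its shape, so it is probably too large by an unknown amount.

I recommend recounting the remaining material with trypan blue. In Symbiodiniaceae, exclusion of this dye reportedly persists after fixation in 10% formalin. A brief stain colors the previously dead cells blue and leaves those fixed alive golden-brown. She does not need another collection trip.

She should disperse each sample with about five seconds of homogenization in a fume hood and strain it through 120 µm nylon followed by 20 µm nylon. To 150 µL of the filtrate she should add 100 µL of 0.4% dye, for a final 0.16%, and allow five minutes every time. Eight hemocytometer counts follow, in brightfield with a 20× objective. Her eye for shape now serves to identify the cells, which are round, roughly 6–12 µm, with visible organelles and a conspicuous pyrenoid or accumulation body. She should verify them at higher power.

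Each fish contributes one live fraction, brown/(brown + blue). For densities, she needs the recorded feces and fixative volumes, and multiplies the chamber's live concentration by the combined fixative and stain dilution. Empty samples stay in density means as zeros but supply no fraction.

The evidence behind this stain is limited, so the recount depends on a check. She should fix healthy symbionts, heat-killed symbionts and measured mixtures, then store and process them like the droppings. The colors must recover the known proportions. Only if that fails after adjusting staining and homogenization should she use her original numbers, relabeled as intactness.

Her paragraph should claim neither growth, which requires unfixed cells, nor survival through digestion, which would require knowing how many cells vanished entirely.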